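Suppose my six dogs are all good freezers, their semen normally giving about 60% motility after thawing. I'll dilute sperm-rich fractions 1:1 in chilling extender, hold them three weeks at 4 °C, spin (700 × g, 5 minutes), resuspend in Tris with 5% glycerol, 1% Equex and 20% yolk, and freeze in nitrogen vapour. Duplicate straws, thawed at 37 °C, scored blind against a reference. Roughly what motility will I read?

The detail that stands out is the three weeks at 4 °C before freezing. Chilling dog semen for a day or two, as when it is shipped to a freezing centre, generally costs little post-thaw quality. If that were the plan, I would expect something near your usual 60%. Twenty-one days, however, is well beyond the normal useful life of chilled semen, which is several days to perhaps ten in a good extender.

Cold slows sperm metabolism without stopping it. Over three weeks, the cells use up substrate, their membrane lipids oxidise, and their acrosomes and mitochondria deteriorate. A 1:1 dilution makes this worse, because it leaves a dense suspension with plenty of seminal fluid and little fresh buffer or sugar per cell. Bacteria may also grow, depending on the antibiotics present. As a rough estimate, motility will be somewhere between zero and 30% before you start freezing.

The spin and the Tris, glycerol, Equex and yolk medium are conventional, and fresh medium may briefly rouse some sluggish cells, but it cannot repair them. Even fresh sperm from good freezers lose about a quarter to a third of their motility on freezing and thawing. These aged survivors will have much more fragile membranes, so losing well over half of them is likely. Duplicate straws and blind scoring will measure that loss reliably.

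Expect roughly 0–10% motility after thawing, with little forward progression and some dogs near zero. An unusually good long-term extender might give somewhat more, but nothing approaching 60%. To get usable straws, freeze on the day of collection or within about 48 hours. If the long hold is itself the question, split each ejaculate, freeze portions on days 0, 2, 7, 14 and 21, and score motility just before each freeze to separate storage loss from freezing loss.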